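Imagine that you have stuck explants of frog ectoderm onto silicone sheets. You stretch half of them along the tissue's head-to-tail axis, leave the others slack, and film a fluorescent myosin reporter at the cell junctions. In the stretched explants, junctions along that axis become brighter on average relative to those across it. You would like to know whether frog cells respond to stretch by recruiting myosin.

First, measure each cell's polarity regardless of its direction. Fit junction intensity against angle as m + a·cos2θ + b·sin2θ, and take A = √(a² + b²) before averaging. Then compare A and its rate of rise across explants, treating orientation as a separate result. Why bother? Stretching swings junctions towards the pull, so those that were already bright can join your head-to-tail class and lift the ratio without gaining any myosin. Evidence for true recruitment is mixed between labs, so see whether A itself responds in your tissue.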